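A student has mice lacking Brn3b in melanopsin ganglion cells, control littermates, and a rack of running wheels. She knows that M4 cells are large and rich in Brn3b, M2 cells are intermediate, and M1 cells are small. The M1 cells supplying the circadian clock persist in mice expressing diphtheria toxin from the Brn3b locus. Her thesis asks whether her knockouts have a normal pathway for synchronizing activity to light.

**Does persistence show that these cells can do without Brn3b?**

It does not. Low expression probably spares them while still influencing their growth. She should label them retrogradely from the suprachiasmatic nucleus and measure background-subtracted fluorescent in situ signal per cell, using knockout retina to check specificity.

**If she finds Brn3b mRNA, what anatomy should she predict?**

She should predict smaller somas and smaller, simpler arbors. Size tracks expression, and even the smallest subtype can move further down that trend. Matched regions, subtype markers and cell counts will help exclude sampling differences, mislabeling and loss.

**How should she test the behavior?**

She should record three weeks of running under a 12:12 cycle at 100 lux and analyze the final eight days. Mutants should still entrain, with similar period and total activity, but show lower chi-square periodogram peaks, earlier and less consistent onsets, and a higher ratio of light-phase to total counts. Evidence is limited, so she needs a pilot for magnitude. Blaming these M1 cells specifically would require projection-restricted deletion.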